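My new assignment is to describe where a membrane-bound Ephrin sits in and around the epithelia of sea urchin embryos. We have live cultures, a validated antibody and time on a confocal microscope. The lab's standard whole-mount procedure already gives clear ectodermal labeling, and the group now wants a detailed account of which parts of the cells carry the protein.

My first decision is the fixative. Most of this signal belongs to cytonemes reaching into the blastocoel, and they disappear in methanol or routine formaldehyde. Clear ectodermal labeling would give me no warning of that loss.

To keep them, I need to stabilize the cytoskeleton during crosslinking. I will remove the seawater and fix for 20 minutes with 4% formaldehyde in PEM, meaning 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. Since that formulation comes from general practice, I want phalloidin-stained spares to show long basal projections first.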